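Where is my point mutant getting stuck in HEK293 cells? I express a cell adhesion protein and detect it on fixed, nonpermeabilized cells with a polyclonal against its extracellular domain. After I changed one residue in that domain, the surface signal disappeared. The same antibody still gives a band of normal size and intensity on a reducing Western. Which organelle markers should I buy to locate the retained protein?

A normal band with a dark surface arises either when protein stays inside or when it reaches the surface in a shape the antibody cannot bind. Blotting unfolds the protein and exposes epitopes that staining may never see. With bacterial autotransporters, a single substitution can silence even a polyclonal while export and function persist. That evidence is narrow and the folding explanation is inferred, so check your own protein before buying markers.

Add a small extracellular tag to wild type and mutant, well away from the changed residue. Verify unchanged expression, then co-stain intact cells with both antibodies, including untagged and known retained controls. Tag staining alone means that the mutant arrived.

Back this up by digesting unfixed cells with proteinase K, adjusted to remove surface wild type while sparing a protease-sensitive internal protein. Stop digestion and blot beside untreated cells with your polyclonal. Band loss indicates exposure.

Pursue retention only if there is no surface tag, no release and no digestion until you permeabilize. Treat discordant answers as inconclusive.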